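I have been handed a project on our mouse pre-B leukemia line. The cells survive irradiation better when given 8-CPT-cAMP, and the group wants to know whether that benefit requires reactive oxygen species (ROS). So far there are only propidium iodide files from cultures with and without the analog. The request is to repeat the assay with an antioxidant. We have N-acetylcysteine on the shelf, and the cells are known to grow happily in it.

Knowing that they tolerate N-acetylcysteine (NAC) alone doesn't tell me enough. In human B-cell precursor leukemia cells, NAC and 8-CPT-cAMP together trigger apoptosis with no radiation at all. At 10 mM NAC, I would expect to lose a third or more of such cells in a day, and I could easily read that as protection disappearing. The killing seems unrelated to ROS removal, since ascorbate scavenges without causing it. I don't know whether mouse cells behave this way, so I will choose ascorbate and test the pairing myself.

1. I will set up unirradiated cultures with vehicle, analog, ascorbate, and both. If the pair kills clearly more than either component, I need another scavenger. Subtracting the excess would not make the result interpretable.
2. For the main run, I will give cells at 4 × 10⁵ per mL an hour in 100 μM ascorbate, add 100 μM 8-CPT-cAMP, and irradiate 45 minutes later. I will start at 10 Gy, which kills about a third of human REH cells but may need adjusting for ours.
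3. All four treatments get irradiated and unirradiated wells, read by propidium iodide at 24 hours.
4. Two hours after irradiation, I will measure ROS with CellROX Green. My control is 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. I also need to see ascorbate lower the ROS from our actual treatment.
5. Provided the unirradiated pair is healthy, I will calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). Protection is how far the analog lowers that value.

If ascorbate reduces both ROS and protection, I have support for dependence and will confirm it with a second compatible scavenger. If protection outlasts the fall in ROS, that argues against dependence. Any death beyond that from radiation alone sends me back to look for a toxic interaction.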